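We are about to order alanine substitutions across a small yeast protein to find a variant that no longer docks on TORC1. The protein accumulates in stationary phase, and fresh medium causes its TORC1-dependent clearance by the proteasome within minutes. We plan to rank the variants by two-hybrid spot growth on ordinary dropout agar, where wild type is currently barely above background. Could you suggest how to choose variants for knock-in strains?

First secure a wild-type signal. Fresh agar triggers your prey's destruction, so your ranking could reflect stability as much as docking. Supplement the selective plates with 75 µM MG-132, 0.5% DMSO and, for uptake, 0.003% SDS. Your existing strain can grow on these in three days at 30°C, whereas rapamycin at stabilizing doses would halt it. Include control preys and plates lacking only MG-132. These amounts are not optimized, so check protein levels by immunoblot. Once wild type clearly exceeds background, choose variants that accumulate equally but lose signal, and verify them in vitro.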